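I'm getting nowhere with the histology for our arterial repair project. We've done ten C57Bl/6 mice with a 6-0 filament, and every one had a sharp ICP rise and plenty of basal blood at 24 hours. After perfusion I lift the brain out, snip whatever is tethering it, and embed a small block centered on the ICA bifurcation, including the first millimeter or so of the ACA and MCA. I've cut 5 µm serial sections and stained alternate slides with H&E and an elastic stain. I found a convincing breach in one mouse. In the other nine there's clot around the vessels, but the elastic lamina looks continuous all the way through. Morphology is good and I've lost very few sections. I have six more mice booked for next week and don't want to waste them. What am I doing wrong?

Most likely the hole isn't in your block. The ICP rise and blood show that you're perforating, and a 6-0 breach should span many sections.

- My first suspect is the proximal intracranial ICA. In C57Bl/6 mice the filament usually seems to exit there, short of the bifurcation, probably because the artery bends sharply just inside the skull. It's one of the tethers you snip, so the puncture and its plug can stay on the skull base.
- The site varies, and occasionally may be farther along the ACA. Embed any leftover brain to check.
- Less likely, a collapsed slit is hiding on the H&E slides. Look for a platelet and fibrin plug against the wall, then restain that slide for elastin.

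Before next week, map the site in a few fresh C57Bl/6 cadavers. Advance your filament about 2 mm past resistance and leave it in. Remove the skullcap, ease the brain up and see where it exits.

Then leave the brain in the skull for the first two mice. Perfuse gently, remove the jaw and skullcap, postfix for 24 to 48 hours, and decalcify in 10 to 14% EDTA, pH 7.4, for about two weeks. Section serially from the carotid canal through the anterior communicating region. Keep the other four heads intact after fixation until those show you where to look.

If you can't decalcify, nibble away the skull base under the scope, cut the ICA flush with the canal's inner opening, and embed its whole intracranial length, plus the proximal ACA and MCA, with the clot undisturbed. Section from the proximal end. If the breach is missing or touches the cut edge, examine the stump in the bone.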